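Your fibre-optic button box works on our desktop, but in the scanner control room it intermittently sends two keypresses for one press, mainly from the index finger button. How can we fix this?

The likeliest cause is a marginal light signal on the index finger channel. The scanner installation usually adds fibre length and connectors, and the extra loss can make one press cross the detection threshold twice. Clean and reseat the connectors with a fibre cleaning kit, release any tight bends or pinches, and power-cycle the interface with no buttons held.

If that doesn't cure it, log key-down and key-up times for about 100 presses per button, including some long holds, with the scanner idle and then running. The pattern should identify the cause:

- A release and second press within about 30 ms indicates optical flicker or a worn button. Try the handset directly on the interface, bypassing the long cable. If the doubles stop, replace that cable. If they persist, try a spare handset.
- Repeats after holding for 250 ms or more, with no release between them, are keyboard auto-repeat. Turn it off on the control room computer, or require a release before accepting another press.
- Nearly simultaneous events that appear only in your experiment suggest that it is reading the box twice. Keep just one input route or listener.
- Extras that occur only during scanning and follow the repetition time are probably scanner triggers. Give the trigger a code that no button uses.

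Taking the working desktop into the control room, outside the magnet room, is a quick way to separate computer settings from cabling.

To keep scanning meanwhile, accept the first press and ignore further presses of that button until it has been released for 50 ms. Keep all raw events in the log. Existing reaction times should be usable if the first event was the real press, but check that duplicates weren't counted as responses to the next trial.

If the fault follows the handset or interface, send us the log, serial number and cable lengths so we can look into repair or replacement.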